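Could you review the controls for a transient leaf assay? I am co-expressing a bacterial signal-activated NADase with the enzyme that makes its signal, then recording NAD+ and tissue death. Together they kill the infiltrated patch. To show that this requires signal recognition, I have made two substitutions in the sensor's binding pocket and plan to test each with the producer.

Test both mutants without the producer first. A sensor can double as a brake, so damaging its pocket may switch the enzyme on. This happens with Bacillus cereus ThsA in Nicotiana benthamiana, although its generality is unknown. Having two substitutions is no safeguard, because both could raise activity.

In eds1 leaves, place each mutant beside unstimulated wild type, a catalytically dead enzyme, empty vector and a constitutive NADase. Repeat with active and catalytically dead producer. Begin at OD600 0.4 per construct, balanced to 0.8 with empty vector, and dilute the producer until it neither lowers NAD+ nor kills alone.

Read NAD+ near 40 hours, leakage from day three and death at days five to six. At matched protein levels, depletion beyond wild type without producer means autoactivity, which an added catalytic mutation should abolish. Signal blindness requires both no rise in basal activity and no response to producer, judged well above the assay floor. Base your claim of signal dependence on wild type with active versus dead producer.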